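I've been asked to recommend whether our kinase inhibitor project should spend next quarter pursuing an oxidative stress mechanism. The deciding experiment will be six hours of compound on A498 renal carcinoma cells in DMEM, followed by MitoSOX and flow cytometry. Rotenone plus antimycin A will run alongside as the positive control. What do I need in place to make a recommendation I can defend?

A negative result will be useless unless the control works, and the obvious control might not. Some renal carcinoma lines barely brighten after 4–6 hours of those inhibitors in glucose-containing DMEM. They brighten greatly if the inhibitors come in glucose-free medium, which does little on its own. So I'll start there.

Other labs don't all get the same answer, which means I need a pilot. I'll give vehicle or 0.5 µM rotenone plus 100 µM antimycin A for four hours, both with and without glucose, then compare medians within each medium. Starvation can kill cells, so I'll gate with a near-infrared viability dye. If the shift is clear with glucose, I keep our DMEM. If it appears only without, the control goes glucose-free with its own vehicle well.

That second outcome would also affect my advice. The control would show that the dye works, but a flat compound signal in glucose wouldn't prove superoxide absent, and I wouldn't drop the mechanism on that alone. I'll book the pilot first and hold the compound run until I've chosen the control medium.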